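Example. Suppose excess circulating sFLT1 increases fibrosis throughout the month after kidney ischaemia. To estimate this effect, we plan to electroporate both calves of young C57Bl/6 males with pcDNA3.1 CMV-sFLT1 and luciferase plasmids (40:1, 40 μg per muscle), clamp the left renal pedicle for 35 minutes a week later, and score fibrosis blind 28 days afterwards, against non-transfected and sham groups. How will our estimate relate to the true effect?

I'll start inside a calf muscle fibre. The pulses open its membrane briefly, plasmid enters, and the surviving fibres reseal and begin secreting sFLT1 within days. By clamping a week later, expression should be near its peak and the local inflammation subsiding. The kidney therefore meets ischaemia with the extra sFLT1 already present.

Will that fibre still be producing it five weeks after electroporation? I would worry in liver, where CMV expression collapses quickly, or in dividing cells, which dilute plasmid. Mature muscle fibres do not divide, and they commonly retain and express CMV plasmids for months. Some decline is plausible, particularly if the product is immunogenic, but losing the effect would require exposure to approach baseline within the first week or two after clamping, while capillary loss and scarring are being established. That seems unlikely here. Luciferase can track continued expression, although plasma sFLT1 is the direct measure of exposure.

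Next I consider the kidney. After 35 minutes without blood, its tubules are badly injured, and with the other kidney carrying the load it tends to shrink and scar. Could the controls scar so much that sFLT1 has no room to act? They would need to be near the top of the scale. I expect substantial fibrosis, but collagen-positive area usually still has room to rise, so this mainly threatens a coarse grading system.

The non-transfected mice also escape the pulses and plasmid DNA. An empty-vector group would be tidier, but fading calf inflammation should contribute little beside a severe direct renal injury.

I expect our estimate to show increased fibrosis and to be reasonably close to the true effect of the sFLT1 level achieved, without a major bias towards zero from lost expression. Because exposure begins before clamping, it will include any influence on the initial injury as well as on the following month's repair.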